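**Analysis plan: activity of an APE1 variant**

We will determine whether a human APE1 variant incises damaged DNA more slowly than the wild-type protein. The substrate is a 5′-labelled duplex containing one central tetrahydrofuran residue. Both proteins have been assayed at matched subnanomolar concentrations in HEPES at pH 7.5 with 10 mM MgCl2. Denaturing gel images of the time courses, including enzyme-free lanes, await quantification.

Buffer choice would be a concern for a peptide-thiazolidine adduct, which APE1 barely cuts in this mixture but incises slowly at pH 6.8 with 0.1 mM MgCl2. Our lesion is tetrahydrofuran, which is cut readily in standard buffer and carries no adduct to track. We will therefore analyse the existing gels as usual. For each lane, we will divide product signal by total signal and subtract the enzyme-free background. We will obtain initial rates from the early linear points and report the variant-to-wild-type ratio, with its uncertainty and the buffer used.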